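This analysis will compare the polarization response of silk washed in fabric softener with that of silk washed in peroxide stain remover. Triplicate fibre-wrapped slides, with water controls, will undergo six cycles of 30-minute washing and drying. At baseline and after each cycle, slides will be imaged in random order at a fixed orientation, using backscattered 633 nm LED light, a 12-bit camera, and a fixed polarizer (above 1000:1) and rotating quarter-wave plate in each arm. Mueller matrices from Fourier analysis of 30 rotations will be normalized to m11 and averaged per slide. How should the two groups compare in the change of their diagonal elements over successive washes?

Your diagonal elements reflect how well polarization survives scattering from aligned, birefringent fibres. Softener mainly deposits a thin lubricating film and preserves that structure. Peroxide removers, often alkaline, oxidize silk and progressively roughen and split its surface, which should alter the scattering much more.

I considered whether optical imperfections could create or hide that difference. Polarizer leakage is about 0.1% or less, and camera quantization is negligible after averaging. Wave-plate errors could bias elements by roughly a few percent, but that bias is shared by both groups and largely drops out of changes from baseline. Normalization removes overall brightness differences, while random order prevents drift from tracking treatment. Wetting and drying could also rearrange the fibres, but your water controls will measure that.

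I would expect the peroxide group to show a larger, cumulative change in m22, m33 and m44, while the softener group stays near the water controls, perhaps with a small early shift from coating. The likeliest direction with peroxide is towards smaller magnitudes as depolarization rises, with a narrowing gap between m22 and m33 as fibre order is lost. The direction for each element depends on fibre orientation, so it is less certain than the ranking of the groups.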